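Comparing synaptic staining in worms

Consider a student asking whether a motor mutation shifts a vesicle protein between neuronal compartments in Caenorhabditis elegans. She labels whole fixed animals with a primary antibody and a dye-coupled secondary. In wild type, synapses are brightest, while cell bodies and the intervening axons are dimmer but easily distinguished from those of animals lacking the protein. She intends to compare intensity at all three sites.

Detection should suit the weakest pool under study. Where that pool is invisible in normal animals, a stain cannot report its depletion, and peroxidase-driven tyramide amplification may be needed to expose it. In this example, all three sites already exceed the negative control, so the dye-coupled secondary is the correct choice. It also preserves fine puncta and an approximately linear response, both of which amplification would compromise. The student should process the strains in parallel, acquire unsaturated images under constant settings, subtract background and compare each site individually.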